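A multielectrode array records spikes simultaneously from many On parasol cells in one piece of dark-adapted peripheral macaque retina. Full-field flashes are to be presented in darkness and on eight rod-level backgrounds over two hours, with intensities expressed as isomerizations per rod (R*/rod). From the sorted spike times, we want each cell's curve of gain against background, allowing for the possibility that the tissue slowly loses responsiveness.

Start with what is measured. Gain is the flash-evoked spike count, after subtracting that trial's preflash baseline, divided by flash strength f.

On a background I that gives linear responses, write the measured gain at time t as

M(I, t) = D(t) × Gmax/(1 + I/I0).

Here D describes drift and starts at one, Gmax is the limiting gain, and I0 is the background that halves it.

In darkness, the circuit also suppresses weak responses. Represent this by a factor S, which depends on f and on light history h:

M(0, t) = D(t) × Gmax × S(f, h).

Dividing a later dark measurement by the first gives

D(t) × S(f, later history)/S(f, initial history).

This single ratio contains two unknown changes. Exposure appears to raise S even with negligible bleaching, so a falling D can go unnoticed, while a constant D can look like drift. The size and recovery of this effect are too poorly known to correct for.

Backgrounds of just 0.005–0.01 R*/rod/s relieve the suppression. At a reference of 0.05 R*/rod/s, S therefore drops out, and the ratio of later to initial settled gain is simply D(t).

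The procedure follows from this. Acquire all dark responses first, at several values of f. Since a background exposes the whole array, each piece offers one sure opportunity. Measure the reference immediately afterward, then after each test background, holding f fixed and letting gain plateau. For each cell, remove intervals where the reference ratio departs persistently from one by more than its trial-to-trial uncertainty.

Fit the remaining background gains with Gmax free, because S initially puts dark gain slightly below the maximum. Any normalization to darkness must use the opening block and state f.

The reference level is a practical choice resting on limited evidence, so confirm that halving a weak flash there halves the response.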